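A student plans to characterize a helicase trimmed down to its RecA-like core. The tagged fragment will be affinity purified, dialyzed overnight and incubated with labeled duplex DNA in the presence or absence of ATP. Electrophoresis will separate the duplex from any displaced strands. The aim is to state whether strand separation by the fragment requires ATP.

Question 1. Would unwinding in the tube lacking ATP settle the matter?

Answer. No. In vitro, the thioredoxin-tagged core of Wildcat Gp80 can unwind without added ATP at this stage, yet it requires ATP once dialyzed further. Co-purifying nucleotide is the likely explanation, though unproven. Other cores need checking individually.

Question 2. What should the student do on seeing such activity?

Answer. She should redialyze half against fresh buffer and keep half equally cold. No duration is established, but a drop in A260/A280 from around 1 to around 0.6 is a rough guide. After confirming the protein by 12% SDS-PAGE, she should test both halves at equal concentrations, with and without 4 mM ATP.

Question 3. Which sample should she use afterward?

Answer. If both need ATP, storage sufficed and either will do. If neither does, she should dialyze longer and test for nucleic acid, nucleases and passive melting. If only the redialyzed half needs ATP, she has detected the problem without identifying its cause, and should continue with that half.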